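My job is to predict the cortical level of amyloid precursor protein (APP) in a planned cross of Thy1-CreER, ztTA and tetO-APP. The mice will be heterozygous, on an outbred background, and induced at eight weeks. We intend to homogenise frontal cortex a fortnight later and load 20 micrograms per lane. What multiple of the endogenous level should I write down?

I could reach a number by taking the output of a similar cross and adjusting for the one part that differs. That assumes the part carries its efficiency with it into any assembly. In a series of dependent steps it need not, and if one step fails, there is no output to adjust.

The tempting sum starts with the two- to threefold APP obtained through ROSA-LNL-tTA, then adds some 40% because ztTA, with its CAG promoter, does that much better with a fluorescent reporter. I would promise threefold or more, and we might fill a rack with mice that make no extra APP.

With neuronal CreER and tetO-APP, ztTA can yield no detectable cortical transgene at all. I couldn't have deduced that. The cause is unknown, and a fault peculiar to one colony hasn't been excluded. Still, my forecast must be about 1, meaning endogenous protein only, until our own blot says otherwise.

I'll ask for about four induced triples, with matching controls, before we expand. Human-specific 6E10, run with a known positive lysate, will tell me whether any transgene is there. For the amount, I'll use Y188 and divide each APP/GAPDH ratio by the nontransgenic mean, with standards from 0.5 to 4 times endogenous. As breeding hasn't begun, I'll also recommend starting with ROSA-LNL-tTA instead.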